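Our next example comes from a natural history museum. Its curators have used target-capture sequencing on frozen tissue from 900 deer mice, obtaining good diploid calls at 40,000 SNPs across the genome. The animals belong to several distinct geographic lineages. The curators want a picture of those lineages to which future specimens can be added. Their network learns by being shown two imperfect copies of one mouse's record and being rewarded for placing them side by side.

Most people would make those copies by hiding calls, which can roughly quadruple mistakes on new specimens compared with changing alleles. Hiding more won't close the gap. So change them, silently. For each copy, choose a rate uniformly from zero to 99 percent. At that rate, make homozygous sites heterozygous, and send heterozygous sites to either homozygote, fifty-fifty. Yes, that far exceeds anything in nature. Hide some calls afterward as a supplement. The evidence covers few settings, so train it both ways and see which better classifies mice you kept back.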